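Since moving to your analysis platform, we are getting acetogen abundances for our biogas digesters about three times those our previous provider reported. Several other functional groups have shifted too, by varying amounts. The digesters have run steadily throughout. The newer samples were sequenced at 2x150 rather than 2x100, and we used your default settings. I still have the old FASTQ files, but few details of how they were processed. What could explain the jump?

The likeliest cause is a difference in analysis, since your digesters are stable and several groups shifted unevenly. Providers may define acetogens by taxonomy or by marker genes, and fhs, for example, also occurs in many non-acetogens. Databases, match thresholds and normalisation differ too. Read length may contribute, because longer reads detect more divergent genes.

To separate these, run a few old FASTQs through our defaults. If acetogens triple, processing explains it. Then trim a few new samples to 100 bases and rerun them to measure the length effect. If neither accounts for the jump, check whether extraction or library preparation changed, and resequence some old DNA if available.

For a comparable time series, reprocess everything with the same settings and read length, and cross-check against bacterial acsB, a more selective marker. Even good markers can attract reads from related proteins, so check that its partners acsC and acsD agree in length-corrected abundance, taxonomy and trend.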